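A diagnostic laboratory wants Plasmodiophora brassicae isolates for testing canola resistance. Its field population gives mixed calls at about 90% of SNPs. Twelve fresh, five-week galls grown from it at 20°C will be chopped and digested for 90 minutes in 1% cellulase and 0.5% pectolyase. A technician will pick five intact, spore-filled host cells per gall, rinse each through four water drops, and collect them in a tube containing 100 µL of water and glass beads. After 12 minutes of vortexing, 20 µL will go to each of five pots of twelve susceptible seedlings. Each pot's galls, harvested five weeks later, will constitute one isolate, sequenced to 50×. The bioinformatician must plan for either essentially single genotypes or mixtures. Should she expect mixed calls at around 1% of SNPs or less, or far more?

Picking single host cells sounds like cloning, so let's follow the spores and see whether they ever pass through a single founder. We start with a very diverse field population, and a root growing in it can be entered by many zoospores. A gall can therefore hold several genotypes. One host cell might contain just one, although even that isn't guaranteed, because coinfection and meiosis can leave different spores in the same cell.

Let's be generous and suppose each cell is pure. The four rinses remove stray spores, but we then put five cells into the same tube. Five cells and five pots might suggest one cell per pot, yet nothing allocates them that way. Their walls have been weakened by enzymes, and they now meet glass beads for 12 minutes. We should expect them to break and release their small, tough resting spores into one suspension. Each 20 µL portion then carries roughly a fifth of the spores from every cell.

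Could all five cells be the same genotype anyway? Neighbours can inherit one parasite lineage as infected host cells divide, so an occasional gall may oblige. But we chopped and digested the gall before picking, so we have no reason to think we chose neighbours, or that one lineage occupied it all.

Could infection restore purity? Only a minority of spores may succeed, and a single plant might be dominated by one genotype. However, we pool the galls from a pot of twelve susceptible seedlings, which recombines those separate samples into one isolate. Sequencing won't hide the mixture either, since a genotype making up a fifth of it contributes about ten reads at 50×. With 90% of SNPs mixed in the source, even two unrelated lineages are likely to differ at well over 1% of them.

She should plan for mixtures, with far more than 1% mixed calls, plausibly tens of percent in many isolates. We can be fairly confident of that direction, though the exact level depends on the unknown diversity within each gall.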